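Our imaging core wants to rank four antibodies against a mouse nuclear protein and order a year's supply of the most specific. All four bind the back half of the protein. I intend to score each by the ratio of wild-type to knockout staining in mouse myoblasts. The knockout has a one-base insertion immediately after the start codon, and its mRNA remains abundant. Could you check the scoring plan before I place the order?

Your ratio could penalise the most sensitive antibody for detecting real protein. An early frameshift in a mouse gene can leave a little product when the mRNA persists. Whether yours does is unknown, so its faint staining cannot yet count against any antibody.

Obtain independent myoblasts with the entire coding region removed, confirm the deletion, and verify that the transcript is absent. Stain wild type, insertion mutant and null together with each antibody, using matched settings. Rank the four by the ratio of wild-type to null signal, and order on that basis.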